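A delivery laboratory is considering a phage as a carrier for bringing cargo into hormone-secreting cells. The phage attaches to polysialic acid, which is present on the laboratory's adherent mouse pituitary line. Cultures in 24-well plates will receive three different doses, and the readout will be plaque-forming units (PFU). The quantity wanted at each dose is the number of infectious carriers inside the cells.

Let I be the infectious phage inside, S the phage on the surface, and f the fraction of S still present and infectious after cleaning. A lysate contains both pools, so its titer is

L = I + fS.

Reading L as I gives a relative error of fS/I. If S were 200 times I, even 99% removal would leave L three times too large.

Intact cells expose only their surface phage, so identically handled, unlysed cells give U ≈ fS. Hence

I ≈ L − U.

When U approaches L, counting noise swamps this difference. The main task is therefore to make f tiny. Acid may injure cells while leaving phage bound, and proteases spare some infectivity. Reversible binding offers another route, because excess dissolved receptor fills binding sites as they come free. Each change of solution then carries off more phage.

The procedure follows from this.

1. Remove free phage with two medium washes.
2. Reduce f with three five-minute incubations in fresh medium plus 1 mg/mL polysialic acid (37 °C, 5% CO₂), followed by five PBS washes.
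3. Fix microscopy wells in 4% paraformaldehyde. Harvest the others into tubes by brief trypsinization, spin for four minutes at 400 × g, and wash twice in PBS.
4. Obtain L by titering after one hour at room temperature in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, with ten seconds of vortexing at each end.
5. Obtain U in every assay from matched cells with lysis omitted, and subtract. Unless U/L is small, repeat with stronger or additional competition.

These assumptions need testing in pituitary cells, since evidence across cell types is lacking. Loading at 4 °C makes I essentially zero, so stripping should yield background. Fluorescent phage should remain only in vesicles, and an hour in lysis buffer should preserve the stock's titer.

Note that I includes any entry during competition, which matters for brief exposures. It also excludes particles inactivated inside, so late values understate cumulative delivery.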